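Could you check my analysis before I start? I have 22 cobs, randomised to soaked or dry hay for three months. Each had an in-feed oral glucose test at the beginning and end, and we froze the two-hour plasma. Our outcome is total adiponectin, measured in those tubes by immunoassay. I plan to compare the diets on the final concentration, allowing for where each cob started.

An in-feed glucose test raises the high molecular weight form of adiponectin within two hours, but appears to leave the total concentration steady. Post-test plasma is therefore misleading when the outcome is that fraction or its ratio to the total. Your outcome is total adiponectin, sampled the same way at both visits, so use the tubes you have. Regress the final concentration on diet and starting concentration, check the residuals, and report the diet difference with its confidence interval, just as you planned.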